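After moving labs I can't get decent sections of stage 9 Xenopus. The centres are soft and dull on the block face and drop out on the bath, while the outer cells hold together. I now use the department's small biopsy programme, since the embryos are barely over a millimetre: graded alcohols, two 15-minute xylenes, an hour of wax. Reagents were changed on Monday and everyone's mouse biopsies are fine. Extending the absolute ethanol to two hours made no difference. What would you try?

I'd clear them overnight in xylene, by hand if necessary. Since extra ethanol changed nothing and other blocks are fine, your centres are most likely not getting enough xylene and wax. A stage 9 embryo is small, but its packed yolk probably exchanges solvents slowly, so 30 minutes can leave alcohol that keeps wax out. Despite xylene's reputation for making tissue brittle, these yolky stages can cut better after long clearing.

1. Fix in MEMFA for at least an hour, leave in 70% ethanol for 24 hours, then give an hour each in absolute ethanol and absolute isopropanol. Drop the two-hour step, since excess ethanol hardens yolk.
2. Clear in pure xylene for 12 to 16 hours at room temperature. Spare embryos should look translucent where pigment allows. Cloudy xylene means water carryover.
3. Give an hour of fresh wax at 65°C, with gentle vacuum if available.
4. Cut at 8 to 10 µm, float briefly at about 40°C, and dry overnight on charged slides.

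The best clearing time isn't established, so split one fixed batch into longer wax only, overnight xylene only, and both, with five or so embryos each, and compare the fraction of intact sections. For longer wax, give 30 minutes in 1:1 xylene and wax, then three fresh waxes of an hour each at 58 to 60°C. A block face smelling of xylene points to too few wax changes. If centres turn hard and gritty, soak the faced block in water for 15 to 30 minutes and cut back the hot wax before shortening the xylene.

If all three groups stay soft, suspect fixation, particularly if your fixative or timing changed with the move. Bisect a fixed embryo and check that the middle is firm. If it is pasty, use fresh MEMFA or 4% formaldehyde for two hours followed by overnight at 4°C, and prick the blastocoel roof to help exchange. If you can only get soft or brittle, replace the absolute alcohols and xylene with three hour-long changes of n-butanol.

Your existing blocks are worth rescuing. Melt them down, give two 30-minute xylenes (try overnight if still soft) and three fresh waxes, and re-embed, though this won't repair poor fixation.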